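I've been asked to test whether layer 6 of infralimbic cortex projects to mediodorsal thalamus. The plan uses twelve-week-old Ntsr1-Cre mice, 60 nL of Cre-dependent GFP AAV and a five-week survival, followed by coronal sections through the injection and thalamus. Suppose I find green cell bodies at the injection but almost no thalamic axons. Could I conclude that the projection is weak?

Too little time for axons to fill is the obvious objection, but five weeks should be ample. What bothers me more is that "layer 6" would come entirely from the mouse's description, and that description comes from primary cortex. A genetic driver follows local gene regulation, which needn't pick out the same class of neuron everywhere. If my green cells belong to another class, their absence from thalamus says nothing about layer 6. I'd be dismissing a pathway I had never labeled.

That can happen with Ntsr1-Cre in medial prefrontal cortex, though reports conflict and rest on few animals. GN220 can give a small layer 5a population with dense accumbens axons and no layer 6 cells. A line listed as GN209 gives mostly layer 6 corticothalamic cells, plus some in layer 5. The founder explanation is untested, so I'll confirm our line without treating that as the answer.

I'll stain for calbindin, Ctip2 and FoxP2 to see whether the cells sit in FoxP2-rich layer 6 or in the gap between the other two bands. I'll immunostain GFP and count the cells, since sparse labeling alone can leave thalamus blank. And I'll extend the sections to image accumbens as well as thalamus. If layer 6 is unlabeled, I'll ask the question again with FoxP2-Cre.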